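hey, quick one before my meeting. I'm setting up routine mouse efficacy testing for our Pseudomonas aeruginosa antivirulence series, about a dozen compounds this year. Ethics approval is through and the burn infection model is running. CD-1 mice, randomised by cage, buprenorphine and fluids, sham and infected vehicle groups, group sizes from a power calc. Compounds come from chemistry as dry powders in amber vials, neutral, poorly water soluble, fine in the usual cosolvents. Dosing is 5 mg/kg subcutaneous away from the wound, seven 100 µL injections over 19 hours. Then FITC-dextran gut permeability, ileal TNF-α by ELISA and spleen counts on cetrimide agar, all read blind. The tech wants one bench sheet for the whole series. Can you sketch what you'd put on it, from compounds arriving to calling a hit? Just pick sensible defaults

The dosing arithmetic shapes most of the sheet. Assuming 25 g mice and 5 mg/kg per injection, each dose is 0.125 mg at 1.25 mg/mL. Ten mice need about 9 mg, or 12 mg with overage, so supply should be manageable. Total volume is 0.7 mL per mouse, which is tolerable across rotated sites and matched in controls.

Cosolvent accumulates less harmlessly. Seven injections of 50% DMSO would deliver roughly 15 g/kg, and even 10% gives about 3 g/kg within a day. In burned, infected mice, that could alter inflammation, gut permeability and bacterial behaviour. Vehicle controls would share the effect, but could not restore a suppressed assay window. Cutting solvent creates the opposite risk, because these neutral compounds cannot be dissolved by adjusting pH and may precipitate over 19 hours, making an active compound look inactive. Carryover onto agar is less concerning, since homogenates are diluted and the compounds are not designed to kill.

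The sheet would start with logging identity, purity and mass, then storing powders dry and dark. Formulation comes next, so is a modest amount of cosolvent safe for these endpoints? That cannot be worked out from the dose. Experimental data in this model, so far sparse, suggest that seven distant injections of just 5% DMSO with 40% PEG400 can roughly halve permeability and reduce TNF-α and spleen counts. Each solvent's share is unknown, so I would omit both. Dissolve powder directly at 1.25 mg/mL in 20% w/v aqueous sulfobutylether-β-cyclodextrin, sterile-filter, and confirm that the concentration holds for 19 hours. Record any compound that fails as untested.

Cyclodextrin cannot be assumed inert either. The smallest useful check is two infected groups, at the calculated group size, receiving vehicle or saline as seven 100 µL injections, with all three readouts. If the shifts are small beside the drug effect you hope to detect, adopt the vehicle. If vehicle mice improve appreciably, it risks hiding hits and must be replaced, even if they still differ from shams.

The rest of the sheet covers coding syringes, burn and inoculation, analgesia and fluids, timed injections, dextran gavage and blind readings, with both infected controls retained. Call a hit when permeability falls by a preset margin against vehicle, TNF-α or spleen counts agree, and the result repeats.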